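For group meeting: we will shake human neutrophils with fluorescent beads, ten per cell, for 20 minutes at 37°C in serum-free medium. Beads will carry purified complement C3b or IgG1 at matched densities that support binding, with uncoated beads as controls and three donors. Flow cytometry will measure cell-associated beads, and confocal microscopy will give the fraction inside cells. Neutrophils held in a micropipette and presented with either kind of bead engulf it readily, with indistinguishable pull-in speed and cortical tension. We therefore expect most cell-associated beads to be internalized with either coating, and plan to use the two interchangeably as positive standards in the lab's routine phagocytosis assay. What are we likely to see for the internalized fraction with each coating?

At ten beads per cell with shaking, encounters should be plentiful, and both coatings support binding. Engulfing a bead of a few microns takes about a minute or two once triggered, so twenty minutes should be enough. Your confocal step also separates attached beads from internal ones. What remains is whether binding will trigger engulfment equally often.

The micropipette result shows that the cells can ingest either bead, with similar mechanics once under way. But those cells have been handled and deformed, which can prime them, and the bead is placed against them in sustained contact. Pull-in speed and cortical tension don't tell you how often a resting cell in suspension will start engulfing a bead it has caught.

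Here the receptors differ. Clustered IgG1 engages Fc gamma receptors, which provide both attachment and the signal to ingest. C3b mainly engages CR1, which tethers particles well on resting neutrophils but drives little uptake without a second stimulus, such as a chemoattractant or adhesion to matrix. Serum-free medium supplies no C5a, no antibody and essentially no factor I to convert C3b into iC3b, the preferred ligand for CR3. Shaking also limits adhesion. Isolation may prime some cells, but that is likely to vary between preparations, which is a poor basis for a standard.

I would therefore expect most cell-associated IgG1 beads to be inside, and a much smaller fraction of C3b beads, probably a minority, with the rest stuck to the surface. The size of that gap is uncertain and may vary by donor. Flow cytometry could look similar for both coatings and conceal it entirely.

Run the three-donor comparison with confocal scoring as planned, but use IgG1 alone as the routine positive standard for phagocytosis. Treat the C3b beads as a binding control unless that comparison shows consistent internalization under your shaking conditions.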